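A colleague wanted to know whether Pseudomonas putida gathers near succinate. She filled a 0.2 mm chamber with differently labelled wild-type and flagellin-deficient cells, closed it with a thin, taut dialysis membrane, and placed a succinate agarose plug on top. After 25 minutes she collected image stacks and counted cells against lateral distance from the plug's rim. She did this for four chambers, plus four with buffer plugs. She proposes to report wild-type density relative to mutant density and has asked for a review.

Keep the flagellin-deficient cells as the reference. They shared the chamber and optics with the wild type, and the assembly gave both strains the same starting distribution.

The arrangement that would call this choice into question is a plug set inside the chamber with cells loaded around it afterwards. Non-swimmers can then be nearly absent beside the gel, probably because the suspension fails to displace a stagnant layer that only swimmers cross quickly. Dividing by their counts inflates attraction, and swimming but non-responding cells must supply the baseline. That band was reported for E. coli in one chamber design, and its explanation remains untested.

In her experiment, the cells filled the chamber before the plug arrived, and the plug stayed outside the membrane. Succinate diffused into liquid that already held both strains. There was no cell-free layer for either to cross, so the analysis can proceed as proposed.

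1. Trace the rim from the image of the gel and use its projection as zero distance.
2. Count each strain in bands about 10 µm wide, on opposite sides of the plug. Sum through the whole stack, because non-swimmers may settle and swimmers may gather near the membrane.
3. Divide counts by band area, then divide each profile by its own distant plateau. This removes differences in the amount of each strain loaded.
4. Plot the two profiles separately as routine quality control. The mutant should be approximately level up to the rim.
5. Calculate enrichment in each band as normalized wild-type density divided by normalized mutant density.
6. Average the two sides within each chamber, and report the mean and spread across chambers.
7. Process the buffer chambers identically at the same time point.

Enrichment near succinate beyond that seen with buffer supports her conclusion that the cells gather there. She needs no additional strain to make that measurement.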